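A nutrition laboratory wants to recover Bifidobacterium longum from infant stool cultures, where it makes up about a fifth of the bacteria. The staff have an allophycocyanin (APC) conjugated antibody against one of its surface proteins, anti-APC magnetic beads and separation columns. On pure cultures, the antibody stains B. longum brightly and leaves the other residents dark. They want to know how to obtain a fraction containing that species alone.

Start from what a magnet holds, which is any particle carrying enough beads. That particle may be one labelled cell or a labelled cell with another species stuck to it. The eluate therefore contains targets plus their passengers, however specific the antibody is. Washing removes only loose cells.

The attachments must therefore break before the column, while the beads stay on. They appear to involve surface proteins, and brief trypsin digestion can release them while sparing fluorescence and capture.

Bind the antibody and then the beads. Wash and remove all supernatant, since any serum inhibits trypsin. Resuspend in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. Load the column in the magnet, wash three times, and elute away from it.

Support for this comes from one strain and one antibody, so run half your labelled sample undigested. With trypsin, non-fluorescent events in the eluate should fall while target recovery holds. Shorten the digestion if recovery drops, and confirm purity by plating and sequencing.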